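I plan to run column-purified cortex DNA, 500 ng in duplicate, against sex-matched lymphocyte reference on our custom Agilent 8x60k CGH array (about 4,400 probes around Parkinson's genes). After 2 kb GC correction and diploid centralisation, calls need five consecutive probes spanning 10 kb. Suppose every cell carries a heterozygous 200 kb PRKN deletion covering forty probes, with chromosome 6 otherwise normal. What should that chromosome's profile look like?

One copy against two gives a theoretical log2 ratio of −1. Because every cell carries the deletion, normal DNA does not dilute it, although background hybridisation may compress it slightly. Forty probes over 200 kb exceed the calling requirements eightfold in number and twentyfold in length, and at about 1% of the 4,400 targeted probes they will not disturb centralisation.

Cortex and lymphocyte DNA can differ in extraction bias, leaving GC-related waves even after correction. Could these obscure the deletion? Such waves are usually gradual and roughly 0.1 to 0.2 log2 units in size. They would matter for low-level mosaicism, but are far too small to hide an abrupt step of nearly one unit.

Both duplicates should show chromosome 6 lying near zero, perhaps with slight ripple, apart from a sharply bounded block of about forty probes at roughly −0.8 to −1 within PRKN at 6q26. This will be called as a single heterozygous loss of about 200 kb.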